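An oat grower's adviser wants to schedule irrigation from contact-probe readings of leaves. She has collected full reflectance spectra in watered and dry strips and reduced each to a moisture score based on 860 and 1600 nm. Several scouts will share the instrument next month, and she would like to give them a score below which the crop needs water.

Scan both faces of the same leaves in each strip before setting a threshold, and prescribe one face if their scores differ.

The reason follows from how reflectance R arises. At 860 nm it depends mainly on scattering by tissue, while at 1600 nm absorption by water and dry matter also matters. Define q = R1600/R860. The usual normalized score is then S = (1 − q)/(1 + q), so anything that lowers q passes for water.

On the underside of a wheat flag leaf, q has a smaller numerator and a larger denominator. Hence S rises although the leaf's water is unchanged. The strong water bands actually suggest a wetter upper face, making tissue structure or composition the likely cause. A scout could thus postpone irrigation merely by flipping a leaf.

Oats may behave differently. Calculate D = S(lower) − S(upper) per leaf, and test whether its mean departs from zero or varies with watering. Alternatively, invert the PROSPECT model for water thickness, which seems free of this bias in wheat, and test it likewise. Calibrate either measure against weighed water per unit area.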